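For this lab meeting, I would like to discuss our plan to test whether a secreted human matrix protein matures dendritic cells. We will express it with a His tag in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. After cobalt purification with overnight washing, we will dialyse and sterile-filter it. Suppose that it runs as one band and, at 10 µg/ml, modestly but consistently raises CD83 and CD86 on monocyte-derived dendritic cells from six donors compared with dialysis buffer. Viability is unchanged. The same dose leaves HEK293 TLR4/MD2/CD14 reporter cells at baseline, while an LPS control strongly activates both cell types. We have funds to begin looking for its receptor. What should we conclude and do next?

The proposed inference is that a preparation which matures dendritic cells without activating TLR4 must be acting through the matrix protein. It holds only if nothing else in the tube could do the same.

Conventional endotoxin is an unlikely explanation, given the strain and the silent reporter with a working positive control. Leached cobalt can stimulate human TLR4, but dialysis and the same reporter result argue against it. Buffer effects are controlled, unchanged viability weighs against activation by dying cells, and six consistent donors make chance unlikely. However, all six would respond just as consistently to a contaminant.

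That leaves the rest of the bacterium. ClearColi has altered LPS but still makes lipoproteins, which activate TLR2 at very low concentrations. It is established biology that monocyte-derived dendritic cells respond through TLR2, whereas HEK293 cells have little or no functional TLR2 unless it is supplied. The reporter is therefore blind to this contaminant. At 10 µg/ml of protein, an impurity of 0.1% amounts to 10 ng/ml, which could be invisible on a gel yet sufficient for a modest rise in CD83 and CD86. Overnight washing may reduce it, but hydrophobic material can cling to a sticky matrix protein, stay inside dialysis tubing and pass a sterile filter. Dialysis buffer never contacted the bacteria and cannot control for this.

This risk survives, although contamination has not been shown. A mock purification could miss material carried by the protein itself. A positive TLR2 assay would be suggestive, but could not distinguish a contaminant from a true TLR2 ligand. Changing the source tests the attribution more directly and covers other bacterial products too.

The supported conclusion is that the preparation raises maturation markers, with the active ingredient quite uncertain. The receptor search should wait while the protein is produced as a secreted product of mammalian cells and compared with the bacterial batch at matched doses on the same donors' cells. The funds should be committed only if the activity carries over.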